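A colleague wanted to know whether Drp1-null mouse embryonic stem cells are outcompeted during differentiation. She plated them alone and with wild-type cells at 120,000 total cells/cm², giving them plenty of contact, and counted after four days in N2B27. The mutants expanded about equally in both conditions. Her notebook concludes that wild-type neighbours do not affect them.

That conclusion is premature, because heavy seeding can shelter defective cells. They survive through ATF4, a stress factor induced by amino acid shortage, and die when proline uptake shuts it down. Her cultures may simply have consumed their proline. She should repeat at 10,000, 20,000 and 40,000 total cells/cm², feeding daily with medium containing about 0.2 mM proline. At each density, elimination is 1 − (mutant fold expansion in coculture / mutant fold expansion alone), provided monocultures stay healthy. Not every lab sees protection by crowding, so she should run her original density alongside.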